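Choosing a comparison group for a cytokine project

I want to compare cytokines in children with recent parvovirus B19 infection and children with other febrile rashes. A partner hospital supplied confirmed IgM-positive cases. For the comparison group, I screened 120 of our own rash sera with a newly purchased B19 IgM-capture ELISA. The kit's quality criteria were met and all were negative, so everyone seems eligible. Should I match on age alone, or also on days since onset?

A negative reading in this assay arises either because the child lacks specific IgM or because a reagent needed to reveal it has failed. Captured IgM must bind antigen, followed by detection antibody and enzyme. If your kit's controls are a surrogate such as biotinylated IgM, they skip the antigen and detection antibody and pass in both situations. Your comparison group could therefore contain infected children, blurring the cytokine differences however carefully you match.

Settle eligibility first. Ask your partner hospital for 8 to 10 known sera covering negative, weak and strong B19 IgM results, and run them with your lot. If it classifies them correctly, rescreen your candidates with a steady weak positive and a negative on each plate. Enrol a child only from a plate on which that positive was detected. If the lot misses known positives, contact its maker and have the hospital test your candidates with its validated assay.

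Then match on both age and days since onset. Treat very early samples cautiously, because even a working assay cannot find IgM that has not yet appeared.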